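It is easy to report too much secreted amyloid precursor protein from a brain blot. An antibody against its KPI domain also recognises the uncut protein, which migrates almost identically. The band earns the name "secreted" only after the uncut form is excluded.

Activity gels invite a similar error. In mouse cell extracts, native SOD1 enzyme and an introduced green fluorescent version nearly coincide despite their different masses, so both activities are assigned to the introduced one. In each case, the experimenter's expectation supplies an identity that migration cannot.

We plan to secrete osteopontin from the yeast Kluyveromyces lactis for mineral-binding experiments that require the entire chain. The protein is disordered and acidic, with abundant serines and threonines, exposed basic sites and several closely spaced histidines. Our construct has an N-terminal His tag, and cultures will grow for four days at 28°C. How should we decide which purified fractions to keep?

Choosing a slow, antibody-reactive band would again ask one position to distinguish related forms. Like the KPI antibody, an osteopontin antibody may see both cut and uncut chains. As with SOD1, mobility need not follow polypeptide mass. We might pool fragments and attribute their binding to whole osteopontin.

For κ-casein secreted by Pichia, O-glycans can more than conceal cleavage, leaving a fragment far above the intact calculated mass. Such fragments can also be captured on nickel in guanidine with no tag, probably through histidine clusters. For this protein and yeast that is a suspicion, and needs testing. Blot pilot fractions for tag and target, using constructs tagged at either end. Determine each major band's start by Edman degradation. Test for sugars with periodic acid–Schiff stain and broad-specificity α-mannosidase, since PNGase F leaves O-glycans attached. Keep the fractions whose main species demonstrably has both termini.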